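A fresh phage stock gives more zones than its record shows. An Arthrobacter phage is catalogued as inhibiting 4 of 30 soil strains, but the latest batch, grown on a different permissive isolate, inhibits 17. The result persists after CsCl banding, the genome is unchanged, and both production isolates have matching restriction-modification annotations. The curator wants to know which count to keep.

Discarding either count as an error could throw away a real result. The strain that last produced a phage can change its spot range severalfold, even from around 10% to 70% of a panel. Purity, sequence identity and matching defence genes do not make batches equivalent.

Regrow one plaque-purified line on both isolates, then spot the stocks side by side at equal titre in triplicate. If the difference repeats, catalogue both counts with their producing strains. Shift sizes are poorly established, so check each phage individually. Confirm plaques at dilution before claiming productive infection.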